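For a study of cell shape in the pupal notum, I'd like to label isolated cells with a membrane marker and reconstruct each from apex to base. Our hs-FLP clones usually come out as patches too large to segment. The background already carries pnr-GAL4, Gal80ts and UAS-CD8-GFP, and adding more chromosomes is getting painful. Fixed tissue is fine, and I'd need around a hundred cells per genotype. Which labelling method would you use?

I'd keep hs-FLP and first try a much later, weaker heat shock. Large patches usually mean that clones were induced early and kept dividing, or were so frequent that they merged. This assumes your clones switch GFP on through a flip-out cassette or MARCM, since fully induced pnr-GAL4 with plain UAS-CD8-GFP labels the whole domain.

With a flip-out, start with 5 to 10 minutes in a 37°C water bath at 0 to 12 hours after puparium formation (25°C timing). Most notum cells divide only once or twice after that, so expect singles and small groups. Compare 3, 6 and 10 minutes, and include an unshocked control. If that also has patches, FLP is leaking, so raise the larvae at 18°C. For late pupal stages, shocking after divisions finish, at around 24 hours, gives mostly single cells. Allow about a day for GFP to build up, at 29°C to inactivate Gal80ts, and remember that pupae develop faster there.

If your UAS-CD8-GFP is the plain kind, also pilot a brief Gal80ts release, which needs no clones or new chromosomes. In wing discs this can switch on scattered single cells, though it may not with pnr-GAL4 in the notum. Shift from 18°C to 29°C for two hours, then return to 18°C for about four so GFP can leave the ER and reach the membrane. Shorten the pulse if cells touch, lengthen it if none appear, and check that outlines are complete.

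If your clones are mitotic, late induction works poorly because it needs a division and Gal80 lingers. Should the brief release fail too, I'd replace UAS-CD8-GFP with a UAS-FRT-stop-FRT-CD8-GFP on the same chromosome, which keeps your driver and adds no extra element. If crowding remains the problem, MultiColor FlpOut lets you separate touching cells by colour, at the cost of new stock building and several antibodies. SPARC gives sparse labelling without heat shock, but needs PhiC31 as well.

Fix the dissected notum in 4% formaldehyde for 20 minutes, stain for GFP and E-cadherin, and mount with a spacer. Image at 63x with steps of about 0.3 µm, going past the basal surface. E-cadherin confirms that each object has one apex, which catches sister pairs posing as single cells.

Five to ten usable cells per notum would mean ten to twenty pupae per genotype. Compare matched regions, skip bristle cells, and treat the pupa as your replicate.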